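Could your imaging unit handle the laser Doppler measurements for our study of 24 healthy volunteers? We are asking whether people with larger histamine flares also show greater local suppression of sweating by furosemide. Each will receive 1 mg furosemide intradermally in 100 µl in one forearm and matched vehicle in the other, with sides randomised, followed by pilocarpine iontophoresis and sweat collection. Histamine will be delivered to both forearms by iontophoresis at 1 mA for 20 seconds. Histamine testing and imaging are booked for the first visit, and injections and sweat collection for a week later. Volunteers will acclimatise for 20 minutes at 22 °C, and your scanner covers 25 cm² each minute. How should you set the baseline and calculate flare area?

The imaging has to give one reliable flare size per volunteer, to set against the difference in sweating between arms. The natural method is to scan each site before histamine and count the area that subsequently exceeds its own resting perfusion.

If that ranked the volunteers wrongly despite careful scanning, my first suspect would be the other procedures. Furosemide might dampen the sensory nerve response, while needles and pilocarpine raise blood flow. However, all of those come a week after imaging, so they cannot affect baseline or flare. In the other direction, a brief histamine response should resolve long before sweat collection.

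The current itself can dilate vessels, but everyone receives the same charge, and I expect histamine to dominate the spreading response. The wheal can depress central perfusion, which is handled by counting everything inside the flare's outer boundary. Twenty minutes at 22 °C should adequately settle resting flow.

That leaves the scanner. A 25 cm² field could clip the largest flares and flatten the differences of interest. Covering 50 cm² takes two minutes, which would blur the initial spread but should be adequate for a developed flare lasting several minutes. Speed is therefore unlikely to distort the ranking.

We can take this on using the conventional method. After acclimatisation, with the arm supported, we will record three baseline scans of a 50 cm² field centred on the delivery site, then scan every two minutes for sixteen minutes after histamine. The threshold will be that site's mean baseline pixel perfusion plus two standard deviations. Flare area will be the number of connected pixels above threshold, including the enclosed centre, multiplied by calibrated pixel area, with each volunteer's peak averaged across arms. My one check is that the first volunteers' flares stay inside the field. I am confident in the measurement, although 24 people will reliably reveal only a fairly strong correlation.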